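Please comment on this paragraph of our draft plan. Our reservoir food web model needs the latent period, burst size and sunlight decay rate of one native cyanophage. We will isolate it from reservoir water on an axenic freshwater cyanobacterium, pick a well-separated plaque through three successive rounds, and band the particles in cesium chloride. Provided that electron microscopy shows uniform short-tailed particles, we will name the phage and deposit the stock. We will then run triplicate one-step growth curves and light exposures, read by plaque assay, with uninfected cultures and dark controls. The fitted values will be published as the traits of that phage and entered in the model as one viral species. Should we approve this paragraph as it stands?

The paragraph assumes that the particles photographed, the agent forming plaques and the species entered in the model are the same single virus. The question is whether the proposed steps establish that.

An unrelated phage carried over from the reservoir is unlikely to survive three successive picks of well-separated plaques. Bacterial contaminants are largely dealt with by the axenic host. Lysis unrelated to infection would show in the uninfected cultures, and loss of infectivity unrelated to light would show in the dark controls. Plaque assay is also the appropriate readout for decay, since damaged particles can remain physically intact. None of these calls for more work.

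A companion that is replenished at every round is harder to dismiss. Axenic means free of other cellular organisms, and does not mean free of prophages. Infection could induce a resident element, or a dependent satellite could travel with its helper, and further picking would not necessarily remove either. There is no evidence of this here, and it is a minority risk. However, different short-tailed phages can have similar densities and look identical, so banding and microscopy would not reliably expose it. Triplicates drawn from one stock would simply reproduce any mixture, whose growth and decay curves might still look ordinary.

Even a perfectly pure stock leaves a more certain gap. Short-tailed morphology does not establish species identity, because phage species are now delimited by genome comparison. Without a sequence, the isolate could receive a new name while belonging to a described species, and the published traits would be hard to attach to anything detected in the reservoir. Sequencing addresses both concerns for little cost compared with correcting a deposit and a publication.

The paragraph should be approved with one amendment: make naming and deposition conditional on sequencing nuclease-protected DNA from the stock used for the measurements, with all reads examined and one complete phage genome accounting for essentially all the viral material. The stock will most probably pass, and the growth and light experiments can then proceed as written.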